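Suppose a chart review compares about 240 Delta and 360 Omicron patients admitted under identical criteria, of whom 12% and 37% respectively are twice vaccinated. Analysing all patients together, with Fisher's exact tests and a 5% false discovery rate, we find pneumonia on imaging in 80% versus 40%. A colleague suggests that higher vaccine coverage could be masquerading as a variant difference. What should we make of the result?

Let's put numbers on our colleague's suggestion, since vaccination does protect against pneumonia and coverage does differ. We have a 25-point difference in coverage with which to explain a 40-point difference in pneumonia.

We can give the argument its best chance by assuming that vaccination prevents pneumonia completely. All the Delta pneumonia then falls among the 88% who were not twice vaccinated, giving them a risk of about 91%. If Omicron behaved identically, we would expect 91% of 63%, or about 57%, to have pneumonia. We observe 40%, so even perfect protection leaves 17 points unexplained, well beyond sampling error at these group sizes. If vaccination instead halves the risk among admitted patients, a rough but more realistic assumption, we would expect about 69%. Coverage then explains only around a quarter of the gap.

We might also wonder whether the Omicron group includes more incidental infections or people with previous infection. Identical admission criteria limit the first concern, and the second would need a large, strongly protective imbalance to close the remaining gap. It could affect the size of the difference, but nothing here suggests that it would erase it.

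So the finding stands: among admitted patients, pneumonia was substantially less common with Omicron, and higher two-dose coverage cannot account for that. We should report a comparison stratified by vaccination, expecting the gap to narrow somewhat, perhaps to roughly 30 to 35 points, while remaining clear.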